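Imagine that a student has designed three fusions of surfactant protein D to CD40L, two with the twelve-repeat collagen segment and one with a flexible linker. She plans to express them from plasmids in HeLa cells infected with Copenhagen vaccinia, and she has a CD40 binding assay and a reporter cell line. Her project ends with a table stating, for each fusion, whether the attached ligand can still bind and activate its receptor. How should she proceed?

Test the transfection supernatants directly for binding and activation, with proper controls. That is all her table requires.

You may remember that these very proteins can mislead us. When the product is a recombinant Copenhagen virus, fusions with the G79–P114 collagen segment can look best in the HeLa screen and then lose badly to a collagen-free linker design, because their viruses yield less protein. Someone selecting a virus must build both and compare them. But look at where this project ends. She is asking whether each protein can work, and a low yield from some future virus wouldn't change that answer, whatever its cause.

So let's go through the ordinary procedure. First, she seeds the wells evenly, infects them with the same parental virus, and transfects equal amounts of each plasmid. She includes infected wells given empty plasmid, which tell her what the cells, virus and reagents contribute by themselves.

Second, she collects all the supernatants together, clears them, and checks by immunoblot that each fusion was secreted. Without that, she could mistake an absent protein for an inactive one.

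Third, she runs dilutions in the binding assay, including wells without CD40 to reveal nonspecific sticking.

Fourth, she puts dilutions on the reporter cells. A known active CD40L preparation shows that the cells respond, and the empty-plasmid medium sets the background. She looks for a signal that rises above that background as the dose increases.

Finally, she repeats the work with independent transfections to make sure that the answers hold.

Notice that none of these steps calls for a new virus. For each fusion that reproducibly binds and activates, she enters yes in both columns, and she writes up the project from the screen.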